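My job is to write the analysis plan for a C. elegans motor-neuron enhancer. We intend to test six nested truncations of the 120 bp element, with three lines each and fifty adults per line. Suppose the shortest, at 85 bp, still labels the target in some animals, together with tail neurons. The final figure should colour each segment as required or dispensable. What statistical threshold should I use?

Before choosing a threshold, I notice that the figure describes the complete element, while the comparisons all involve shortened ones. Shortening changes neighbours and spacing as well as content, and may release activity that is normally held in check. Continued output needn't mean continued normal function.

Those tail neurons would suggest just such a change. A rule based on target-positive animals could colour the outer 35 bp dispensable, with excellent confidence intervals, even if changing those bases in place would extinguish the reporter.

That reversal can really occur: flanks deleted, expression persists; flanks substituted at equal length, expression vanishes. Its cause and frequency are unknown, so no statistical correction will cover it.

I'll request left, right and double substitutions in the 120 bp element, each paired with its deletion. The scoring sheet gets separate columns for the target and other cell groups. A zero will count only when seen in several independent, marker-carrying lines beside the intact control, and conflicts will get a second replacement sequence. The figure will have two tracks, "deleted" and "substituted", with each call restricted to the construct tested.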